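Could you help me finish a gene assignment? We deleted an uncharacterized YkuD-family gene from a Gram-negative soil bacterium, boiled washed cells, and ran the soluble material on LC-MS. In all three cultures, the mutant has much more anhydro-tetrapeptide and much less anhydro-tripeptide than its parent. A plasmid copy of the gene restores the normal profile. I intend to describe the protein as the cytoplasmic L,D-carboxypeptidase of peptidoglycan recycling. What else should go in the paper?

The paper needs evidence of where that shift arose. Your fragments were cut from the wall and carry whatever stems it held. A periplasmic L,D-transpeptidase creates tripeptide stems there, so losing one can give your profile even when cytoplasmic trimming works perfectly. Both defects would replicate and complement, and boiling pools the two compartments. The first three steps below matter most.

1. Search your existing runs for UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. Without the recycling carboxypeptidase, Mpl attaches untrimmed tetrapeptide to UDP-MurNAc, so the first becomes abundant while the second falls. After transpeptidase loss, the tetrapeptide precursor should stay undetectable.

2. Digest sacculi from both strains with muramidase. Loss of 3-3 cross-links, tripeptide stems and glycine-exchanged stems indicates a transpeptidase, as does weaker side-wall labeling with fluorescent D-amino acids. A carboxypeptidase mutant should keep its labeling and may have more 3-3 links but less total cross-linking. Calculate that total from molar percentages as dimers + 2 × trimers + 3 × tetramers.

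3. Delete the importer gene ampG in both strains, and analyze cells and supernatant. A cytoplasmic enzyme now receives essentially no fragments, so the anhydro-tetrapeptide difference should vanish. The tetrapeptide precursor should also drop below the pentapeptide precursor, though some may remain. A persisting fragment difference suggests action before import.

4. Check the location with signal-peptide prediction and a fluorescent fusion that you have shown to be intact and functional.

5. Assay purified protein beside a known L,D-carboxypeptidase. Your proposed enzyme should convert disaccharide-tetrapeptide to tripeptide and leave pentapeptide alone.

These expectations rest on limited evidence from one species, so judge directions against your own parent strain. Redundant transpeptidases, periplasmic carboxypeptidases or an Mpl that rejects tetrapeptides could change them. For now, write that the gene affects the tetrapeptide-to-tripeptide balance of turnover products, with reaction and compartment unresolved.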